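A worm geneticist would naturally assume that a promoter called "excretory cell-specific" acts only in that cell. Yet the pgp-12 promoter is also active elsewhere in the embryo. If a gene driven by it corrects a hatchling's defect, other tissues may deserve the credit. A genetic tool acts wherever it is expressed, whatever its name promises.

Exercise

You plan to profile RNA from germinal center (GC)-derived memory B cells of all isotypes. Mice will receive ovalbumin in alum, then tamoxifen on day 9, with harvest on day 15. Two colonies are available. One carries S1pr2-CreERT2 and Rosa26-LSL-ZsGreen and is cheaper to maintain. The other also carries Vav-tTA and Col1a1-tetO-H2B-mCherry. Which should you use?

Solution

In the first colony, ancestry rests on one driver, so the properties of any other cells expressing it are assigned to the target. Here S1pr2 corresponds to the worm promoter, and activated B cells that become memory directly correspond to the overlooked tissues. They can supply about half of labeled memory, making the supposed GC profile a blend. Not all laboratories agree, so measure the mixture.

Delaying tamoxifen need not help, because these cells arise throughout the response. Keeping only switched cells can discard over half the target, while antigen bait can enrich the wrong subset.

Choose the second colony, which records division by mCherry dilution. On day 6, inject 2 mg doxycycline intraperitoneally, then supply 1 g/L in water with 5% sucrose for six days. Within ZsGreen⁺ CD38⁺ GL7⁻ B cells, set the mCherry boundary using each mouse's follicular cells as high and GC cells as low. Collect the low fraction and describe it as predominantly GC-derived.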